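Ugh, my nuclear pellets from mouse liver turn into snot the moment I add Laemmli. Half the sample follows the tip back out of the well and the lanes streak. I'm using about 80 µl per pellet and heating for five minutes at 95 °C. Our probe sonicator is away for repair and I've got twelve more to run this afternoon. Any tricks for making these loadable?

That's genomic DNA, and you can shear it without a probe. For samples already in Laemmli, dilute to 200 to 250 µl with 1x buffer, since 80 µl is probably too little for liver nuclei. Pass each about ten times through a 21G needle, then a 25G, using a Luer-lock syringe and going slowly to limit foam. Heat for ten minutes at 95 °C, spin at full speed for five minutes at room temperature, and load from the top.

For untouched pellets, Benzonase is easier if you can borrow some. Resuspend each in 100 µl of 20 mM Tris pH 8 with 2 mM MgCl2 and EDTA-free protease inhibitors, add 50 to 100 units, and leave for 15 minutes at room temperature. Only then add 4x Laemmli, because that much SDS kills the enzyme. DNase I also works if you include about 1 mM CaCl2.

Failing those, try ten minutes in a sonicating bath, or alternate heating with hard vortexing. Before loading, touch a tip to the sample and lift it. If it pulls a thread, give it another round.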